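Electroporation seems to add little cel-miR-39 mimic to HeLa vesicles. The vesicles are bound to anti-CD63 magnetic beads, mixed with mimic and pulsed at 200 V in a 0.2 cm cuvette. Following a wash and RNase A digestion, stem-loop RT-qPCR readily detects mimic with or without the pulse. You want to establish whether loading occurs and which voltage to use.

The usual first response is a harsher cleanup. However, even tenfold more RNase A does little to duplex adsorbed on the beads, and further washes strip away vesicles. This background appears in both tubes and drives their ratio toward one.

1. Block the beads first, as this matters most. Suspend them, with vesicles attached, in half the final buffer volume and add poly(A) RNA to 25 µg/mL. Allow 5 minutes at room temperature.
2. Without removing the carrier, top up the buffer and add mimic to 10 ng/µL.
3. Compare 0, 200 and 600 V. Your present setting gives only 1 kV/cm, whereas 600 V gives 3 kV/cm and can load more. Use brief pulses and rule out arcing with buffer alone.
4. Transfer into 5 mM EDTA, chill on ice for 45 minutes, then wash once and digest with RNase A.

The fix is working if unpulsed signal falls and the pulsed-to-unpulsed ratio increases with voltage. Verify both, because evidence across vesicle sources is lacking. Confirm encapsulation with detergent plus nuclease.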